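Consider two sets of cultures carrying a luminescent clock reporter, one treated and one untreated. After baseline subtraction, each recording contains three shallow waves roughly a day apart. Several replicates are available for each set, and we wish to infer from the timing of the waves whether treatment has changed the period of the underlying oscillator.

A landmark in cycle n occurs at tₙ = t₀ + nτ + dₙ, where τ is the period and dₙ is displacement caused by waveform change. Three occurrences give the estimate (t₃ − t₁)/2 = τ + (d₃ − d₁)/2.

That bias can differ in sign between landmarks, and replication preserves whatever treatment adds to it. Opposite effects can therefore both be significant. Cosine fitting assumes a shape, so it cannot arbitrate.

Hence, compare groups separately using peaks, troughs, rising crossings, falling crossings and a damped cosine fit. Agreement supports a direction, whereas significant conflict leaves it undetermined.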